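To measure how often the yeast element Ty1 jumps, researchers count cells that a jump enables to grow without histidine. That ability is inherited, yet the marked fraction shrinks during regrowth, probably because Ty1 activity slows its host.

Gene editing with the delivery reagent polyethylenimine shows a similar decline, probably because edited cells receive the heaviest toxic dose and fall behind. In each, extra growth shifts the population towards cells carrying less of the cost.

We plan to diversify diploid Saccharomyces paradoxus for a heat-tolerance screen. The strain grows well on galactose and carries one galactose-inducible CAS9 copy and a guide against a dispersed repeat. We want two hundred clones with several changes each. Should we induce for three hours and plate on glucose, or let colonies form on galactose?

The second route keeps a cost in place throughout growth, so cells that drop it should prevail.

| Part | Jumping | Editing | Shuffling |
|---|---|---|---|
| Likely cost | Ty1 activity | Reagent | Repeated cuts |
| Favoured cells | Unmarked | Lightly dosed | Lacking CAS9 |
| Result of waiting | Fewer marked | Fewer edited | Yield stalls |

The last row differs because cutting probably causes CAS9 loss, so escapers are already altered. In diploid S. cerevisiae, limited evidence gives about three alterations per clone either way, but continuous induction leaves only about 0.1% alive, mostly without CAS9.

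For S. paradoxus this remains a suspicion. Start with the three-hour pulse, and compare a small continuous batch for survival, CAS9 retention and sequenced alterations. Plate about a thousand times more cells for that batch, and include its CAS9-negative clones.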